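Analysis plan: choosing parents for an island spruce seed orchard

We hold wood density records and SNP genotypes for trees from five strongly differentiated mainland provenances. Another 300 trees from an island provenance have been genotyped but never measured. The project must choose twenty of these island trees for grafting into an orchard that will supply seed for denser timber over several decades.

We will keep the intercept as the only fixed effect in genomic BLUP, fitting y = μ + u + e to design-adjusted densities that retain provenance differences. The relationship matrix will cover all trees, and predicted u will determine the twenty parents.

For an unmeasured provenance, a fixed provenance factor usually worsens even the internal ranking, and fixed principal components occasionally ruin it. Random cross-validation conceals this.

Because published findings vary, the analyst must check alternatives by withholding each mainland provenance entirely, comparing mean and worst losses in within-provenance accuracy, and switching only for consistent gains.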